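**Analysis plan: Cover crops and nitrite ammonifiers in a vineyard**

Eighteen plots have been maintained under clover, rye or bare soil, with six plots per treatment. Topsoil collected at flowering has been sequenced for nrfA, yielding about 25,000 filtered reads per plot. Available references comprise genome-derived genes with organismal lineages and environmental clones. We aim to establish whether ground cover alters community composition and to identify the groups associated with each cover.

The gene being sequenced, nrfA, has clades that cross phylum boundaries. Organismal labels alone would disperse bootstrap support among unrelated taxa and could strand many OTUs at Bacteria.

**References.** We will assign gene copies individually to published clades on a protein tree, flagging unclear cases as unassigned. Clones within clades will stay, with missing ranks padded. All six ranks will carry the clade, from `CladeX_Bacteria` down to `CladeX_Genus`, allowing a clade call when the phylum is unresolved.

**OTUs.** We will apply OptiClust at 97%, because greedy clustering can fold distinct variants together, reducing taxonomic detail and weakening treatment contrasts.

**Naming.** Representatives will go through classify.seqs at a provisional bootstrap cutoff of 50. Differentially abundant OTUs will be reported by clade and deepest supported taxon.

**Testing.** PERMANOVA will use the complete table and be repeated over ten rarefactions.

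**Validation.** As support for this approach is still limited, we will compare assignment rates on identical references with and without prefixes. Held-out references will determine error rates and the final cutoff, and tree placement will verify the principal OTUs.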